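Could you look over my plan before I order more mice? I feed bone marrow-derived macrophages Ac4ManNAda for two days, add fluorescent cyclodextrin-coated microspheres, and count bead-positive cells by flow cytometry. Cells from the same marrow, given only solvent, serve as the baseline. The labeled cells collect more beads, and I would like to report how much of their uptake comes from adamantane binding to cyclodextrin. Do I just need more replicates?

Change the comparison first. In RAW 264.7 macrophages, Ac4ManNAda alone (400 µM, 48 hours) raises CD11b and brings CD86 and F-actin to roughly lipopolysaccharide (LPS) levels. Your labeled cells might therefore collect more of any bead. That evidence comes from one line, so test your primary cells directly.

Split one labeled batch among plain beads, cyclodextrin beads, and cyclodextrin beads preblocked with amantadine. Recognition is cyclodextrin-bead capture minus plain-bead capture. Blocking should remove much of that gap, although reversible binding can leave some. Give unlabeled cells plain beads too. Labeled minus unlabeled capture of plain beads estimates activation.

Next, without cyclodextrin, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc at five times your labeling dose because it enters poorly, and dose-matched Ac4ManNAc. Use 100 ng/mL LPS for 24 hours as a benchmark, and test your stock for endotoxin. Divide CD11b, CD86 and phalloidin fluorescence by the vehicle values. A response to the free adamantanes but not the control sugars implicates the tag. Don't rely on nitric oxide, which can stay flat despite this activation.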